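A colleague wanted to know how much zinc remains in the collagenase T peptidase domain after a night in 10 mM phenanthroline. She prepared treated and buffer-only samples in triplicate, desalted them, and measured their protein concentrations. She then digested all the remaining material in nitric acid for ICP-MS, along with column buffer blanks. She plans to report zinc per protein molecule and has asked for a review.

This pairing of enzyme and chelator causes trouble when activity must be restored afterwards. Phenanthroline-treated domain fails to recover with zinc, calcium or both, so a rescue experiment calls for EDTA followed by both metals. Not every lab sees the same behaviour, and anyone planning a rescue should try both chelators on their own preparation.

Her samples, though, went into nitric acid. Nothing has to reload or turn over substrate, and ICP-MS counts zinc whether or not the protein could have worked again. There is no reason to change chelator or include metal add-backs.

She should go ahead with the ordinary calculation. Subtract the column blank, correct for digestion dilution, and divide molar zinc by molar protein. Report treated and control ratios with their spread. As usual, she should confirm that desalting removed free phenanthroline, which absorbs in the ultraviolet and can bias protein estimates, and check recovery of a zinc spike. A lower ratio in treated samples can then be read directly as zinc removal.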